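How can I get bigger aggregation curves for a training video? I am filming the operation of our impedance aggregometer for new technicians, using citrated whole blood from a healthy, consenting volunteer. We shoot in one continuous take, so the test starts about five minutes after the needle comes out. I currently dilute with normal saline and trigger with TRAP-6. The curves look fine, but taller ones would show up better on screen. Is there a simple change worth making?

Most people would reach for saline with 3 mM CaCl₂, since citrate ties up calcium. On your schedule, that will probably make the curves smaller. Blood only five minutes old gives about 70% of its eventual TRAP response with that diluent, while normal saline is already delivering all of its own and seems to win.

Keep your 1:1 dilution in plain saline for the continuous take. If you can cut the film, rest the blood for 30 minutes and then use calcium for a modest gain. The reversal is not firmly established, so rehearse with both diluents at both times.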